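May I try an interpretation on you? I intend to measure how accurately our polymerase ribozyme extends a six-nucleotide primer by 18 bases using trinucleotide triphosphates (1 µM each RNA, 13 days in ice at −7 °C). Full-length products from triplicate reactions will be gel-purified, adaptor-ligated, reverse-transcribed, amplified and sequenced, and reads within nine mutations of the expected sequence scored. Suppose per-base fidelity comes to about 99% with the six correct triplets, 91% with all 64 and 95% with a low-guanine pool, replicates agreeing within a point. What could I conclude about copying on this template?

I'll follow a primer through the experiment. As the water freezes, it is concentrated with ribozyme, template and triplets in cold brine, where it has six junctions to complete. Thirteen days sounds long, but hydrolysis and deamination are slow at −7 °C, and broken strands mostly leave the full-length band. The 99% result also suggests that damage, reverse transcription and sequencing together contribute no more than about one point, far short of the differences between pools.

If my primer accepts a wrong triplet, it may stall and never reach the band I excise. The sequenced molecules are thus the successful ones, and the error rate across all additions is probably higher. That limits the claim to full-length products, which are a sensible thing to measure for copying.

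Could the nine-mutation cutoff then shape the answer? At 91% fidelity, a copy averages about 1.6 errors in 18 bases. Even with errors clustered within triplets, exceeding nine requires at least four wrong triplets out of six. A random sequence averages 13.5 mismatches and passes only about 2% of the time. Unrelated reads would have to make up a large share of the library to shift fidelity by even a point, which is unlikely for purified primer extensions. I would expect the mismatch histogram to show little near the cutoff.

I would conclude that full-length copies of this template are about 91% accurate per base when all 64 triplets compete, and that the low-guanine pool nearly halves the error, from 9% to 5%. The 99% figure is a best case with little opportunity for wrong choices. Assuming independent errors, roughly 18%, 40% and 83% of copies would be perfect, respectively, which you can count directly. Reduced G·U wobble pairing is the likeliest reason for the improvement, and it predicts fewer A-to-G substitutions in the products.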